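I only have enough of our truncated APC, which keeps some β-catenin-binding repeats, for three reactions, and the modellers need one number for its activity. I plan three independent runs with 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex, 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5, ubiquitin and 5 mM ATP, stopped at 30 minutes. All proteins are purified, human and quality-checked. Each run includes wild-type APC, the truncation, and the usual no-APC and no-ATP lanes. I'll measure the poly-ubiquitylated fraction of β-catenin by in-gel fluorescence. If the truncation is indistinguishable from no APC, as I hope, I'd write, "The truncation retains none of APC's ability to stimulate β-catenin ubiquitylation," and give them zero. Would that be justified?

I want to turn "same as no APC" into zero, so I need to know whether a partly active APC could give that result too. The no-ATP lane defines background, and quality-checked protein makes a bad preparation less likely. Neither tells me whether the readout tracks activity.

My no-APC lane is itself a working reaction. AXIN1 binds β-catenin and both kinases, so phosphorylation and ubiquitylation can proceed without APC, which speeds them up. With 1 µM substrate and 150 nM complex, complete conversion takes about seven turnovers, or one every four to five minutes. The ligase needs to handle only ten substrates in the half hour. Both are plausible unaided, and 5 mM ATP won't be limiting.

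So the no-APC reaction could be at or near its plateau when I stop it. A truncation that doubled the rate would then look almost identical: for a simple exponential, 90% conversion becomes 99%. Since mine keeps some β-catenin-binding repeats, residual stimulation is a real possibility.

Would wild type warn me? If it also matched no APC, I'd know the assay was blind, but I'd have spent my protein. If it were only slightly higher, intermediate activity could still hide in the scatter. Three repeats would simply reproduce the same ceiling. I haven't measured whether 30 minutes is too late, but nothing in my plan excludes it.

The modellers need a rate anyway, and withdrawing small aliquots needn't cost extra truncation. I won't report zero from this endpoint. I'll first use only wild-type and no-APC reactions to find the window where product rises roughly linearly and the two separate clearly. Then I'll run my three comparisons as time courses across that window. The number I hand over will be the truncation's rate increase over no APC, divided by wild type's increase, with a confidence interval. If that includes zero, I'll write "no detectable stimulation under these conditions" and give the upper bound.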